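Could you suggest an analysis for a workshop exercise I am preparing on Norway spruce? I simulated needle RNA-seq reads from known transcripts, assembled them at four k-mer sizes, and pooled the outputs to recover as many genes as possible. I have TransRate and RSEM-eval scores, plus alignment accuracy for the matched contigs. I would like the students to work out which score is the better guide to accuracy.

Pooling four assemblies probably left many contigs contained in longer ones. These can surrender their reads and get bottom scores despite being accurate, which may determine which tool looks better. Have students flag TransRate's minimum scores and RSEM-eval scores of zero or less, then check the accurate ones for containment and near-zero reads. They should compute Spearman correlations with accuracy on all matched contigs, then again without anything either tool flagged. Require both results in their answers. If the order flips, the correct conclusion is that the ranking hinges on those contigs.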